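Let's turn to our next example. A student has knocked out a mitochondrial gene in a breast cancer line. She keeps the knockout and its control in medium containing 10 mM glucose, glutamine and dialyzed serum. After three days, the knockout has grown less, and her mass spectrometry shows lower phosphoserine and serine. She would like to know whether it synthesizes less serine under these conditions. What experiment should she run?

You may remember that tracer choice gets awkward when a defect appears only on galactose. Galactose enters glycolysis slowly, and glutamine puts little label into 3-phosphoglycerate, the precursor of serine. In that setting we spike in labeled glucose for just 10 to 30 minutes, so that the adapted state has little time to change.

Now look at her medium. Her cells already live on glucose, and that is where the defect shows. Labeled glucose gives them nothing new and cannot rescue them, so she can simply trace the growth sugar in the ordinary way.

She should replace the medium with the same recipe containing 10 mM [U-¹³C₆]glucose in place of the unlabeled sugar. She then harvests replicate wells over a time course, running to several hours if serine labels slowly. After natural-abundance correction, she divides M+3 by the sum of M+0 through M+3 for 3-phosphoglycerate, phosphoserine and serine. If the precursor labels equally and the products label less in the knockout, she has good support for reduced synthesis.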